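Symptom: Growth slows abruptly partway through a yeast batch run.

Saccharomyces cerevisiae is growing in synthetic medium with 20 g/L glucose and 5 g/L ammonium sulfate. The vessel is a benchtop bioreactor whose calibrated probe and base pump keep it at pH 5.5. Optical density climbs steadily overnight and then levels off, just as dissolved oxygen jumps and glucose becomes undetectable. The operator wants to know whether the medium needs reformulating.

Read this as ordinary glucose exhaustion, and keep the recipe. Ammonium medium does turn strongly acidic when yeast grows in it without titration. For such cultures, using 2.5 g/L each of ammonium sulfate and urea with a little citrate-phosphate limits the drift while preserving growth. This reactor, however, adds base as the acid appears, so falling pH cannot explain the slowdown. The missing glucose and the rise in oxygen fit the usual pause before cells start using ethanol. Harvest before that point if you want glucose-grown cells, or feed glucose to extend the run.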